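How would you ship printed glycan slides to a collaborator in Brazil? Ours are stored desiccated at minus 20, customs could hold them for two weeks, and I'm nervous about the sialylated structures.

I would ship them dry at ambient temperature by express courier. Covalently printed glycans, including ordinary sialosides, should tolerate two weeks if well sealed, since sialic acid loss is driven mainly by acid, moisture and heat. Dry ice would run out within days and leave condensation.

- Let the slides reach room temperature before opening their container, then put them in a rigid mailer with nothing touching the printed faces.
- Heat-seal the mailer in a foil pouch with fresh desiccant and a humidity card, and pack it in an insulated box with a temperature logger.
- Have your collaborator's import office approve the paperwork before dispatch, including any ANVISA requirements. Describe the contents accurately as non-infectious glass research slides, and send them on a Monday.
- Ask them to freeze the pouch on arrival and warm it fully before opening.

Keep two slides from the same batch, and have both labs run SNA and MAL-I, with ConA as a reference. Weaker sialic acid signals alongside new ECL binding at those spots would indicate desialylation.

O-acetylated sialic acids and polysialic acid are more fragile. If those matter, or the slides are irreplaceable, first hold one packed slide at 37 °C for two weeks and test it. If it deteriorates, pay for a specialist courier that replenishes dry ice during customs holds.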